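Enzymologists ordinarily take it that changing serine to alanine removes a phosphorylation site and nothing else. At one position in phospholipase D1, it reportedly abolishes resting activity too, for reasons unknown. A dead enzyme ignores every stimulus, so phosphorylation appears indispensable.

Replacing all the aromatic residues in TDP43's disordered segments is similarly deceptive. Droplets vanish and splicing suffers, but the replacement includes two tryptophans with a separate role in splicing. Each experiment removes two things and counts only one.

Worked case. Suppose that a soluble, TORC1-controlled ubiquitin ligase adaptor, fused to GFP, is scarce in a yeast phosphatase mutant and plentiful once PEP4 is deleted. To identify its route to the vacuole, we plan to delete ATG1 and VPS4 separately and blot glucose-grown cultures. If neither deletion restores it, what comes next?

The whole search depends on one knockout having had one effect, although linked functions often fail together. Like the alanine or the aromatic replacement, pep4Δ may do extra damage, here possibly to the nutrient signaling that destabilizes the adaptor. We could spend months seeking a route that does not exist.

Test the premise before deleting more genes, because restored abundance in pep4Δ cells does not establish vacuolar entry. Use CMAC staining to determine whether the recovered fusion is vacuolar or cytoplasmic. Look for luminal fluorescence and roughly 27 kDa free GFP in the mutant with working proteases. Use phosphatase-treated and untreated extracts to see whether rescue reduces phosphorylation. Resume the search only if there is vacuolar accumulation and Pep4-dependent GFP release.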